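A computational chemist would naturally assume that a good drug pocket attracts plenty of simulated probe molecules. In soluble proteins, sixteen clusters is the accepted mark. But apply that to G protein-coupled receptors and you reject many real regulatory pockets, probably because the limited probes get spread among other spots.

The general point is that a description of most true cases has become a condition for all of them. The exceptions then leave no trace in the results. Now try this one.

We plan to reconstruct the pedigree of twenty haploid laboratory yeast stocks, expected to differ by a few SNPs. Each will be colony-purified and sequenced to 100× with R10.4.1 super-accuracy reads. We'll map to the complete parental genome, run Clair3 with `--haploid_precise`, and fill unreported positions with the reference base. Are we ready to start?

What is our sixteen-cluster rule? It's the demand that a variant in a haploid be labelled homozygous. The biology is reasonable, but software assigns the label. Lose a real SNP from all its carriers and a branch may collapse. Lose it from some, fill in the reference, and you've invented differences between sisters.

In Enterobacterales, Clair3 does mislabel well-supported SNPs as heterozygous, and this option silently deletes them. The reason is unknown, and in yeast we must check. Don't just accept all heterozygous calls, which in those bacteria creates more errors than it cures.

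Add BCFtools on the same alignments, keeping repeats that map uniquely at normal depth. Pool both callers' sites and recount them in every stock, entering N without a clear majority on both strands. Rerun Clair3 without the option to see whether missing SNPs appear as heterozygous, and restore only those backed by BCFtools and the counts. Finally, validate against Illumina and test doubtful branches with polished assemblies.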